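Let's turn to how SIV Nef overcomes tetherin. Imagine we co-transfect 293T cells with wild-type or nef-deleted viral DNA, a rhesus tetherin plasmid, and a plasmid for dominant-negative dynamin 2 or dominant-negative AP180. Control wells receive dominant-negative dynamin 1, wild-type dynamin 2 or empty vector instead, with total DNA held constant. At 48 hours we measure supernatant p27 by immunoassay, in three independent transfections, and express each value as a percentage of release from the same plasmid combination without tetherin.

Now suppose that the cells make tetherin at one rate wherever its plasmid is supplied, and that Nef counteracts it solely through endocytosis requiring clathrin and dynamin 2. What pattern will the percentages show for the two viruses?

We expect the two viruses to differ wherever Nef can remove tetherin from the cell surface. With empty vector or wild-type dynamin 2, wild-type virus should retain a high percentage of its tetherin-free release, while nef-deleted virus gives a low percentage. Dominant-negative dynamin 1, directed at the mainly neuronal isoform, should look similar insofar as it spares dynamin 2. Dominant-negative AP180 blocks clathrin coat assembly, and dominant-negative dynamin 2 blocks vesicle scission, so either should take away Nef's advantage.

We might wonder whether these inhibitory proteins could also lower tetherin expression. If they did, both viruses would escape more easily, and the gap could narrow simply because there was little tetherin to overcome. But that requires tetherin production to differ between wells, and here the cells make it at one rate wherever its plasmid is supplied. Any general effect of the inhibitors on virus production is shared by the matching wells without tetherin, so it divides out of our percentages.

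The expected pattern therefore holds. Nef-deleted virus stays low, at roughly the same percentage in every condition. Wild-type virus is high in the controls but falls towards the nef-deleted level with dominant-negative dynamin 2 or AP180, and the more completely we block endocytosis, the closer the two viruses become.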